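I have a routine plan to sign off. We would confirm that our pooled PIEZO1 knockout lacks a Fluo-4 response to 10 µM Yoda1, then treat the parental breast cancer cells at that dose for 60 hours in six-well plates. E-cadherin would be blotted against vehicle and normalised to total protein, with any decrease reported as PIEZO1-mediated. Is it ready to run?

I notice that the genetic control leaves the experiment after a few minutes, while the drug stays for days. Whatever a compound does by slower, separate routes goes unchallenged in such a design. We would count every bit of E-cadherin loss as channel activity, which could be too generous.

The assumption might hold, since slow Yoda1 effects often require PIEZO1. But labs don't all agree, and E-cadherin can still fall somewhat in a pool whose calcium response is abolished. I need to check ours.

I'll send the plan back with knockout and scrambled-guide cells added to the full 60 hours, each with vehicle, at several doses and in three independent experiments. We'll test whether genotype changes the treatment effect on E-cadherin itself, and call only the eliminated portion PIEZO1-mediated. A surviving decrease would prove neither failed editing nor off-target action. To separate those, we'll need validated null clones.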